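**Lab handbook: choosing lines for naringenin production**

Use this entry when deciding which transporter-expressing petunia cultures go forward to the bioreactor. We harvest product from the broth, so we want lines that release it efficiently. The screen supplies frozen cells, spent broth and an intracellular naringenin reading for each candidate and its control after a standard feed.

1. Keep candidates with high cellular readings in contention. Export can raise free naringenin inside while emptying a much bigger glycoside reserve.
2. Quantify naringenin and its conjugates in cells and broth, because the routine reading overlooks sugar-bound material.
3. Total each fraction in moles per culture, since their volumes differ.
4. Compute retention as cell total/(cell total + broth total). Check both totals together against the feed, as losses can imitate secretion.
5. Advance lines with lower retention and more compound in the broth than controls, because that combination supports net export.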